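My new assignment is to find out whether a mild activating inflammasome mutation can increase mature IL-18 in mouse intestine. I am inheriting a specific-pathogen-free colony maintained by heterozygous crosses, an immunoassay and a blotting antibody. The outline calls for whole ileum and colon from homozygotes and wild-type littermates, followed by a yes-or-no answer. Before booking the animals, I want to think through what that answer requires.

Every mouse in this outline has a microbiota, and the wild-type baseline of intestinal IL-18 depends on it. Using littermates makes the comparison fair, but it does not take that baseline away.

This matters in NLRC4 V341A homozygotes. Their whole intestine can show no clear increase in an ordinary colony, yet contain excess mature IL-18 in germ-free conditions, where wild types have hardly any. Perhaps microbial induction drowns out the mutation, or perhaps both genotypes get regulated to one level. I don't know that my line will follow suit, but I cannot treat a flat result as a general no.

I will therefore widen the first harvest. I need IL-18 assays on serum, ileum and colon, plus blots of whole tissue and colonic epithelium for the precursor and the mature protein. An epithelial lane containing only precursor would not surprise me.

If mature IL-18 is plainly higher in the tissue, I have my answer. If the difference lies only in serum or precursor, the line is a candidate for rederivation. I would skip that for a question about disease in normally colonized mice, but my question is about maturation itself.

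In that event, I will book months of gnotobiotic space, have heterozygous embryos transferred to germ-free foster mothers, and intercross the offspring in positive-pressure isolators. I will need four groups, consisting of homozygotes and wild-type littermates under each housing, matched for age and sex. I will quantify mature IL-18 per tissue weight in whole ileum and colon, then confirm cleavage on blots with a single animal in each lane.

Each housing gets its own genotype comparison. An excess without microbes would not establish one with them, and an allele that needs microbial ligands could go quiet in the isolator.

I will add serum and epithelium to the booking today and hold the rederivation request until I have read them.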